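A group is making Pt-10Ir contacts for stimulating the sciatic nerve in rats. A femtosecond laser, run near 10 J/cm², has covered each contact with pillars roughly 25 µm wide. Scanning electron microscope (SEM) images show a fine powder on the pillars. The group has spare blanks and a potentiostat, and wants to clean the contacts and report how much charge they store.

**1. Why is a minute of ethanol sonication a poor choice?**

The powder needs removing because it adds charge storage but detaches during cycling. However, sonication can also break off 5–10 µm pieces of the texture, lowering charge storage and capacitance. The surface still looks intact, so images taken only afterward hide the loss.

**2. How should the group clean the contacts?**

They should use a CO₂-snow jet. It stabilizes the surface about as well and generally preserves more performance, though it still removes pieces up to 2–4 µm.

Secure the contact and aim the nozzle at the laser spot, about 30° to the stage. Try spraying both after and during lasing. The latter can perform better at this fluence, but smooths one side of the pillars and cuts effective fluence by about a sixth, so measure the energy passing through the jet.

Image identical locations before and after spraying at about 1,000×, 5,000× and 20,000×, comparing separate parts for simultaneous spraying. Measure missing features, and choose the mildest distance and duration that clear the powder.

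**3. How do they reach a value worth reporting?**

Give at least three contacts per condition, including uncleaned controls, 45 voltammetry cycles in phosphate-buffered saline at 50 mV/s, from −0.6 to 0.8 V against Ag/AgCl. Compare surfaces before and after cycling. Root-mean-square height and developed area ratio, reconstructed from SEM pairs at 0° and 15°, should change much less than in controls. Textures this deep reconstruct unreliably, so compare the images directly, remembering that gray patches may be salt.

Among stable surfaces, choose by charge storage capacity, ∫|I|dt over one cycle divided by geometric area, and by capacitance per area from a Randles fit. Impedance at 1 kHz barely separates the methods. The evidence is limited to short saline tests, so durability in a rat needs its own check.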